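A weak signal from a new RNA-making enzyme is easily read as proof of a poor enzyme. However, the customary screening buffer is slightly alkaline, to suit the established T7 enzyme, and some newcomers peak sharply in mild acid.

The photocatalyst deazaflavin is similarly undersold when tested in the DMSO-rich solvent that its iridium competitors need. Under light it attacks the solvent and degrades faster than in aqueous buffer. Each comparison is held on one competitor's home ground.

**Exercise**

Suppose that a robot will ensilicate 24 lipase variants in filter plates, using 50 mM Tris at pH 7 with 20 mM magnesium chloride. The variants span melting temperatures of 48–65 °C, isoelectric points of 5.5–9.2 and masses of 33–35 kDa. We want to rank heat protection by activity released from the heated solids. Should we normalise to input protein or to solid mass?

**Solution**

Both options assume that one mixture suits every variant, whereas those far from their optimum will be underrated. Tris corresponds to the alkaline buffer and the DMSO, and basic variants have the advantage. Poor capture of the others would masquerade as poor protection.

In conventional ensilication, acidic or near-neutral proteins can escape capture in Tris, probably because of their charge, and magnesium can add precipitate while leaving most protein behind. Suspect this in plates too. First compare the planned mixture with additive-free 50 mM glycine at pH 7.4, monitoring pH. Thin evidence suggests nearly complete capture there. Assay filtrates and washes, use each variant's better condition, and normalise to unheated solid from the same preparation.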